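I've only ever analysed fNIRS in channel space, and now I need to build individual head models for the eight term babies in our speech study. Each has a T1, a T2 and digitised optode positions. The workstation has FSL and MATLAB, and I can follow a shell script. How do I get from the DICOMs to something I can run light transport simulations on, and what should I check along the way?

Convert with dcm2niix, rigidly register T1 to T2 with FLIRT, and segment the T2 with the dHCP pipeline or iBEAT, since FAST mislabels newborn tissue. Threshold and fill the T1 for a head mask. If you try FSL's betsurf instead, start with the T1 alone, as adding the T2 can worsen a newborn's scalp outline. Then combine into grey matter, white matter, CSF and one scalp/skull layer. Check overlays for gaps and clipped scalp.

In MATLAB, mesh with iso2mesh, align the optodes using nasion and preauricular points, and project them onto the scalp. Check units, left and right, and that projection moves them only a few millimetres.

Simulate with MMC or Toast++, using published neonatal optical properties for your wavelengths. Sensitivity should form a banana between each source and detector. Take one baby all the way through first, and substitute UCL's age-matched neonatal head model for any unusable scan.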